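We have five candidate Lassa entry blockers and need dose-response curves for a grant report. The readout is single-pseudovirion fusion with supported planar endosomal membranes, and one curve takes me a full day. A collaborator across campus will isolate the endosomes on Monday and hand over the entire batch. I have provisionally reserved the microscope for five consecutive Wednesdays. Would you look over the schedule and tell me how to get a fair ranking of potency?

Move those five sessions into the two weeks after Monday, and write to your collaborator today: "Please hold and deliver the endosomes at 4 °C. Do not freeze them."

A five-week schedule invites single-use aliquots at −80 °C. Unfortunately, thawed endosomes can spread into abnormal membranes that still capture pseudovirions but no longer let them fuse. That is also what a successful blocker looks like. A vehicle control would expose the problem, but by then your batch would be lost.

Here is how I would run it.

1. Have refrigerator space ready before the handover, and label the tubes with the storage instruction. Draw on that stock to make each session's membranes.
2. Take a baseline as soon as the batch arrives. Look for a smooth membrane, then calculate fusion efficiency, E = fused particles / docked particles.
3. Include vehicle with every curve, checking both appearance and E again. If binding is normal but vehicle fusion has vanished, look closely at the membrane and find out whether the batch froze in storage or transit.
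4. At each dose, calculate inhibition = 1 − (E with compound / E with vehicle), using the same day and batch. Refrigerated endosomes lose around a quarter of their permissiveness over two weeks, so using Monday's baseline would flatter the last compound.
5. Size each session from its control. For example, if 300 docked particles give enough events initially, you will need about 400 after a decline of a quarter. Request a new batch if the decline is much greater.
6. Order further isolations for biological replicates and for any sessions you cannot move forward.

The storage evidence is narrow, and the loss may not be linear. Use the expected decline to budget microscope time, and use only measured controls to calculate potency.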